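A hasty reader sees "microglia depleted" and assumes that only brain cells were lost. But the two genes used to make mouse microglia vulnerable to an injected toxin are also active in certain lung macrophages, which die at even lower doses.

Likewise, people map the silencing complex HUSH by following one subunit, MPP8. That protein also binds chromatin without HUSH, so its signal can climb while the complex departs. In both cases, a label covers more than its name suggests.

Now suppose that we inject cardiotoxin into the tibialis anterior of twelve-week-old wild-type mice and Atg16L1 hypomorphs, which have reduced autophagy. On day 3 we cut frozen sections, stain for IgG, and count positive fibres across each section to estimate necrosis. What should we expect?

Again, one label defines a category in an unfamiliar setting, where it may take in outsiders. IgG is our MPP8, and living fibres with permeable membranes are our lung macrophages. Expect the count to exaggerate death in the mutants, perhaps by tens of percentage points.

That size comes from knowing this muscle, though the evidence is thin and the mechanism unknown. Across most of the section, fibres can admit IgG, even internalise dystrophin, and apparently survive. So score positive fibres as leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Then examine further mice around day 6. Survival predicts full-sized, IgG-negative fibres with peripheral nuclei, while replacement predicts small, centrally nucleated ones.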